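Silence a gene in fly neurons, see the energy sensor AMPK switch on, and you might hastily credit that gene. But even a silencing RNA with no target can do this, possibly by engaging the silencing machinery.

Likewise, the membrane-binding protein α-synuclein gathers in spots in yeast with disrupted lipid synthesis. That looks special until you anchor an ordinary fluorescent protein to the membrane and get spots too. Both mistakes come from controls that carry no comparable load.

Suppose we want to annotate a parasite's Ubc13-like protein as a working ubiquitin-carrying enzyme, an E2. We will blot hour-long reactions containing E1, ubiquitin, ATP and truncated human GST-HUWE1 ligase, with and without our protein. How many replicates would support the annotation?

Again we are comparing something with nothing, which lumps its activity together with every other consequence of adding it. Our protein, like the targetless RNA, might score without doing the job. Limited evidence shows that this ligase can make a ubiquitin smear with an E2 variant lacking any catalytic cysteine, despite a clean no-E2 lane. Replicates would faithfully repeat that false positive.

So change the design before counting. Mutate the catalytic cysteine to alanine, confirm folding, and run mutant and wild type at equal concentrations in every replicate. Separately, without ligase or variant partner, look for a ubiquitin thioester, 8.5 kDa above the E2 and lost on reduction. Annotate transfer only if charging occurs and the smear needs the cysteine. Before annotating inactivity, try ligase reactions with and without the partner, checking for single ubiquitin additions and free chains.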